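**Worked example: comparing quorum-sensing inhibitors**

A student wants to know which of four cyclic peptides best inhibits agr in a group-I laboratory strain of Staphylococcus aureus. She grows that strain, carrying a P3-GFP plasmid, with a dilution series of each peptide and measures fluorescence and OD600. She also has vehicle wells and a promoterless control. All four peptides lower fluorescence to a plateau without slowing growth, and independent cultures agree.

Most people would begin by fitting inhibition curves and comparing their midpoints, and here that is the correct analysis.

More work is needed when the receptor and its response regulator are expressed in Bacillus subtilis. There, a native inhibitor such as AIP-III can substantially activate AgrC-I when supplied alone, and background from AgrA can squeeze the whole response into about a twofold range. Results from that host cannot simply be read as results for S. aureus.

The student, however, made her measurements in the S. aureus strain that she wants to describe. No change of host separates her data from her conclusion.

She therefore calculates F as blank-corrected fluorescence divided by OD600, and expresses remaining activity as (F_peptide − F_promoterless)/(F_vehicle − F_promoterless). She plots this against log concentration and fits a four-parameter logistic curve for each peptide. She ranks potency by IC50, giving confidence intervals, and reports each lower plateau to show how complete the inhibition is. The ranking stands for this strain under her growth conditions.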